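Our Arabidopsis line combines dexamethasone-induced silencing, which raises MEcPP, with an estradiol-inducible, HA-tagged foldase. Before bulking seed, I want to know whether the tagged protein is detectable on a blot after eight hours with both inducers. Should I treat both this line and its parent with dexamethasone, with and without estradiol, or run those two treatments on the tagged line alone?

Your induced sample differs by a chemical as well as a protein, and such comparisons can assign an effect to the wrong source. Cytometrists meet this when mast cells bind antibodies indiscriminately, and a tube without antibody makes the staining seem specific. Likewise, estradiol can lower MEcPP-triggered unfolded protein response markers without any inducible transgene, so claims of stress relief need the treated parent.

You aren't attributing any stress effect to the foldase, though. The markers may well fall, but the protein is either detectable under your regimen or it isn't. Take the smaller option: treat the tagged line, load equal protein, and look for an estradiol-dependent band of the predicted size.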